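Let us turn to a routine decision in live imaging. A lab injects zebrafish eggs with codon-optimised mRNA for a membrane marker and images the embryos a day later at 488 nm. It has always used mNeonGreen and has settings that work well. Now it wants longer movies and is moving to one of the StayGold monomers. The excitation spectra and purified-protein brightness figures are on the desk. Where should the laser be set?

The natural first move is to multiply brightness by relative excitation at 488 nm, knock a little off for safety, and turn the laser down. Even with that caution, you can end up at half the necessary power. Embryo signal also depends on how much protein folds, matures and persists, although we do not know what explains this particular shortfall.

Remember three starting points. mStayGold merely equals mNeonGreen, so leave the power alone. StayGold-E138D gives about half the signal, so double it. mBaoJin is dimmer too, so calibrate upwards. You switch for photostability, and E138D can outlast mNeonGreen even at doubled power. For long movies, prefer mStayGold.

These figures rest on one microscope, so check yours. Co-inject identically tagged constructs with an mScarlet3 reference, and image about 20 embryos each at fixed settings. Subtract laser-off backgrounds and find each embryo's green-to-red ratio. The candidate's mean ratio over mNeonGreen's is B. Below saturation, divide your old power by B, and confirm that your usual signal returns.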